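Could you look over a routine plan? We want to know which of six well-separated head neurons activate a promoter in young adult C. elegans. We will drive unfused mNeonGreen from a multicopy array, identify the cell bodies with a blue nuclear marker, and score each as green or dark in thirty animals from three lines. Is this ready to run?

Yes, having considered one thing. You are relying on a single label, and labels have interactions of their own. Mass tags, for instance, can make phosphopeptides escape enrichment tips that would otherwise hold them. Your label may well misbehave too: mNeonGreen alone forms largely immobile foci in some of these cell bodies, especially from arrays.

That misleads when the distribution within a cell is the result, which is why claims about puncta need a tag-only control and a second fluorophore such as monomeric EYFP. You are asking only whether each cell makes the protein. A neuron has to make mNeonGreen before it can clump it, so a speckled cell and a smooth one are equally positive. Keep your construct, count either appearance as green, and score the thirty animals as planned.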